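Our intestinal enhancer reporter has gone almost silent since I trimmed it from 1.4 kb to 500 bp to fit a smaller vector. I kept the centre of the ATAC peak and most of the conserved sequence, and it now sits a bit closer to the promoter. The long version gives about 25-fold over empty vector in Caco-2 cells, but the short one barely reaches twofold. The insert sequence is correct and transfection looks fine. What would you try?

My best bet is that you trimmed off activating sites, since the ATAC summit and conservation can both miss useful sequence. I'd add each flank back separately, while checking two other possibilities:

- If the backbone or minimal promoter changed, the new one may respond poorly or have a higher background. Compare raw signals from both empty vectors, and put the 500 bp in the original. If that rescues it, carry the original promoter over.
- The new spacing or junction could interfere, although this is less likely. Restore the original distance with neutral DNA, and keep a short spacer if it helps.

Build these together and test them alongside the 1.4 kb version, using equimolar DNA, triplicate wells and the same Caco-2 passage and confluence, because differentiation affects intestinal enhancers. Rescue by a flank but not by an equal length of neutral DNA points to missing sites. If neither flank suffices, you probably need something from both.

Before ordering primers, check Caco-2 ChIP-seq tracks for HNF4A and CDX2, and scan for HNF1 and GATA motifs, especially across your cut points. Then narrow the useful flank in 100 to 150 bp steps, as a shifted 500 bp window may be all you need.

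If nothing contiguous fits, join the active pieces or try two copies of the core, provided you only need strong expression.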